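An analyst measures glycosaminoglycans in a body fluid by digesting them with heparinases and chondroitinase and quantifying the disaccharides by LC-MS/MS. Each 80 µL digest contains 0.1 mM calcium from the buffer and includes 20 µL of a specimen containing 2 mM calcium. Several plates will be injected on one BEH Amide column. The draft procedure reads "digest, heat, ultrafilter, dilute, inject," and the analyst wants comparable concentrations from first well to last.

**1. What does the draft lack, given that heat already inactivates the enzymes?**

It lacks EDTA, added between digestion and heating to safeguard the column. Without it, BEH Amide is reported to lose resolution rapidly even near 0.1 mM calcium, and merging isomers can inflate concentrations. Free calcium passes straight through an ultrafilter.

**2. How much should be added, and is that enough here?**

Aim for 2.5 mM final. With 50 mM stock, add 80 × 2.5 / (50 − 2.5) = 4.2 µL. Calcium totals 0.1 + 2 × 20/80 = 0.6 mM, leaving a comfortable excess, although magnesium must also be counted. The dose is not optimized, and the benefit rests on one laboratory's experience, with calcium the assumed cause. A pooled control should therefore be checked for resolution across all plates.

**3. Will any ultrafiltration plate do?**

No. Choose 30 kDa regenerated cellulose, because polyethersulfone and polypropylene plates may leach PEG-like material. Test water and acetonitrile washes for a ladder of peaks 44 Da apart.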